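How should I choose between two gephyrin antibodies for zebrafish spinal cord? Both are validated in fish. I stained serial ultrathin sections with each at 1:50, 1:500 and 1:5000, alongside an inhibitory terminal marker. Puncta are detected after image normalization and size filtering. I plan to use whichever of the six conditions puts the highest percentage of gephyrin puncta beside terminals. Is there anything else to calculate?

**Best answer:** You have two decisions. Pick the antibody mainly by that percentage, calculated as 100 × paired puncta / all gephyrin puncta. Then pick a dilution that maintains paired puncta per µm³, sacrificing some only for a substantially better percentage.

You might expect background to drag the percentage down once antibody runs short. With detection like yours, it tends to hold across a hundredfold range while synapse counts drop two- to eightfold, so your winner could miss most synapses. This rests on limited mouse cortex evidence, so graph both quantities for your fish.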